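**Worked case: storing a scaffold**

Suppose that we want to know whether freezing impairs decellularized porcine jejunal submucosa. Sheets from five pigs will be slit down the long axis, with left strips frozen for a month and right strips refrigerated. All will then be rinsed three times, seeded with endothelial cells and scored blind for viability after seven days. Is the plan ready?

Storage condition here coincides with position. Whenever the place sampled changes along with the condition, a spatial difference can hide or imitate a real effect. Waters sampled by ships can appear to cool in a warming ocean, possibly because the routes wander into colder areas.

The slit can likewise separate this tissue's smooth region from its wrinkled one. On limited evidence, smooth tissue supports about 40 points higher endothelial viability at a week, a gap that DNA, collagen and histology checks miss. If the frozen strips are smooth, damaging storage could look harmless or beneficial.

The allocation must therefore change. Identify both regions after removing the serosa, separate them, and randomly assign pieces of each to freezer and refrigerator. Report frozen minus refrigerated viability for each region, with pigs as replicates.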